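A population geneticist naturally assumes that discarding very common variants makes an estimate of adaptation safer. Without recombination, however, beneficial mutations drag mildly harmful ones to high frequency. The cutoff removes the evidence of these passengers, and those that spread to everyone get counted as adaptive. An exclusion distorts the answer when it is tied to the process under study.

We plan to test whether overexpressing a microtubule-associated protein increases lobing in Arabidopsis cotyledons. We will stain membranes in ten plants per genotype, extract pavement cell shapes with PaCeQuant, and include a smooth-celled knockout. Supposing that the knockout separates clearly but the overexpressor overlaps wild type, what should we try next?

This analysis also excludes data, since anything unrecognised goes unmeasured, and exclusions related to shape will bias a comparison of shapes. Failed segmentation acts as the cutoff, and large, highly lobed cells are probably what it removes. The error runs opposite to the geneticist's, shrinking the overexpressor's effect while leaving the knockout obvious. More plants would reproduce it.

There is no explicit window to widen, so resample the same images without the software. Blind to genotype, outline in ImageJ every complete, in-focus cell touching a diagonal, taking at least 60 per genotype in each of two or three replicates. Because diagonals favour large cells, compare detected and missed cells within this sample. If the missed ones are more lobed, judge the overexpressor by semi-manual circularity and solidity.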